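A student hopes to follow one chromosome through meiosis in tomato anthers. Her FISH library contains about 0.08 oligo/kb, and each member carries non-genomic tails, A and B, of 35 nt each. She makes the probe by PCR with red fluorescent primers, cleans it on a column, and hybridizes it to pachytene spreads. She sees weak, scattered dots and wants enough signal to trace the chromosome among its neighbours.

**1. How many kinds of tail could recruit a labelled secondary oligo?**

There are four. One strand displays A and B, and the opposite strand displays their reverse complements. Both strands hybridize, so the intuitive choice of two secondaries misses half the tails.

**2. What should she add, and when?**

She should shorten A and B by the 2 nt next to the genomic sequence and buy these plus their reverse complements, with her red dye at both ends. She adds about 1 µL each of probe and 10 µM secondary premix to make 18–20 µL of hybridization mixture, denatures it, and incubates it on a denatured slide overnight at 37°C. Maximum dyes per strand equal 1 + 2 × (tails occupied), giving five, against three with two secondaries.

**3. Won't the complementary secondaries just bind each other?**

Some may, but enough reach the probe for four to outshine two. Support comes only from cucumber, so she should verify at a fixed exposure that tomato signals increase from zero to two to four secondaries.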